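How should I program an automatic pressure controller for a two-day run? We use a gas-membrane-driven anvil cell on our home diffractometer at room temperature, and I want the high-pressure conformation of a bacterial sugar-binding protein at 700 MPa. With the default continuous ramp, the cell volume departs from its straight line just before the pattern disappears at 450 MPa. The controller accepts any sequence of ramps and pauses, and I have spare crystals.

Program a 12–16 hour pause near 300 MPa, two-thirds of your threshold, where volume should still decline linearly. Use a fresh crystal and keep going even if it looks weaker there. Afterwards, check the actual sample pressure, continue to 700 MPa and measure once everything is stable.

An uninterrupted ramp probably traps a jumble of conformations, whatever drives the anvils. Neither creeping through the transition nor resting at the top is an established substitute. These settings are only thinly supported, so if they fail, lengthen or move the pause on your next crystal.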